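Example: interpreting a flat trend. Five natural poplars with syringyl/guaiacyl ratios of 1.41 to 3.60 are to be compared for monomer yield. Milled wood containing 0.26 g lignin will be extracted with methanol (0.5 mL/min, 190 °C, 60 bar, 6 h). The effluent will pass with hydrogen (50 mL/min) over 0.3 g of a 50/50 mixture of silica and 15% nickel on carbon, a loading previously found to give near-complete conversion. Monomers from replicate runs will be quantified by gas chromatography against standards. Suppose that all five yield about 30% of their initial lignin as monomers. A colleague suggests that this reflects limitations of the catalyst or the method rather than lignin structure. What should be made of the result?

I start with the lignin in the wood, some of which methanol will leave behind. Could unequal extraction hide a trend? Syringyl-rich samples would have to extract substantially worse, just enough to cancel their supposed advantage, whereas syringyl-rich lignin generally extracts at least as easily. Residual lignin measurements would check this.

Dissolved fragments could condense on their way to the nickel, but the flow carries them there promptly, limiting that loss. At the bed, ether bonds break, while carbon–carbon-linked units remain as dimers and oligomers outside the monomer count. Could the catalyst cap every run at roughly 78 mg of monomers? That would require substantial amounts of cleavable ether to escape, yet this loading already gives near-complete conversion, and hydrogen is in large excess. The monomers then survive collection well, and standards correct for their differing detector responses. Small losses would hardly flatten a strong trend.

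I would accept that syringyl/guaiacyl ratio does not predict monomer yield across these five poplars under these conditions. Catalyst limitation is unlikely. The absolute 30% depends partly on extraction, but the flatness most likely reflects similar proportions of releasable, ether-linked units, which monomer composition alone does not determine.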